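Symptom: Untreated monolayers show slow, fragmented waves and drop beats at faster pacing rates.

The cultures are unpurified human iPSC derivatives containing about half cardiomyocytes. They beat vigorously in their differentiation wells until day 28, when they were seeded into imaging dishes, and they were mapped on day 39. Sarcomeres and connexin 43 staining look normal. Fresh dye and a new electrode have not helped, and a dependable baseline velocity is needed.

Likely cause: The cells were too old when dissociated. Beyond about day 20, unpurified cardiomyocytes tend to reassemble as poorly linked clusters, even with adequate myocyte content and normal staining. Extra recovery time cannot be relied on to repair this.

Remedy: Start a new batch and move the transfer earlier. The first step matters most.

1. Replate between days 12 and 18, once beating is coordinated. Aim for day 15 in every group, and leave some wells undissociated as controls of the same age.
2. Release the cells gently with about 5 minutes of TrypLE at 37°C. Seed them on Matrigel in RPMI/B27 containing 10 µM Y-27632.
3. Do all further ageing in the imaging dishes. Conduction takes about a week to return, so allow at least 10 days. Recording on day 39 now means 24 days in the dish.

Confirm the repair by optical mapping.

1. Pace at 60 and then 100 bpm, since some defects appear only at the faster rate. Every stimulus should produce one unbroken wave.
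2. At 100 bpm, take calcium traces from two equally sized regions at least 10 mm apart along the direction of travel. Align their first peaks and calculate the correlation. Treat 0.8 or above as a provisional pass, and calibrate this against your controls because noise also reduces it.
3. Compare velocity and maximum capture rate with the undissociated wells.
4. Plot signal amplitude for each pixel. Active areas should form connected branches without breaking into islands.

Limits: The day 20 boundary is approximate, unexplained and based on one laboratory's Wnt-modulation cultures. To locate it in your line, replate on days 14, 18 and 24 and map at a single age. It has not been established for other dissociation methods or for purified cells, which often form conducting sheets when plated later.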